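An electrophysiologist would naturally assume that a swelling-activated current is silent in a cell that isn't swollen. I read today that in neutrophils, exchanging contents with the recording pipette activates it anyway. Even chloride's bulky substitutes carry some of it, so small outward currents read high.

Speech researchers have a similar problem. Software set to erase natural variation from the vowels that speakers hear can leave much of it in, probably through tracking and filtering errors. Unchanged behaviour then looks independent of hearing. Both groups need to measure what survives their attempt at suppression.

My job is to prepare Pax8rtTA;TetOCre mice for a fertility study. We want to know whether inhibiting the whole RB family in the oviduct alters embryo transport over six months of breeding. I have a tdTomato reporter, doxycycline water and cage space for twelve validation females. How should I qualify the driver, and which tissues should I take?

Withholding doxycycline is my version of preventing swelling or setting the software to zero, so I should allow for a remainder. Mine differs in being permanent and inherited by daughter cells. It could grow in an organ far from the one I'm measuring, so looking harder at the oviduct won't suffice. I might approve mice that can't finish the study.

The site has to be known from experience with this line: thymic epithelium recombines without doxycycline while the oviduct stays clean. RB family inhibition makes that overgrowth fatal in roughly two months.

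I'll therefore choose organs by possible disease as well as Pax8 expression: thymus, oviduct and ovary, then uterus and kidney. Six reporters will get 2 mg/mL for two weeks, and six age-matched females none. I'll score thymic labelling within keratin-positive cells. If it's present, I'll pilot the real genotype with and without drug, following breathing and thymus weight, before scheduling any fertility work.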